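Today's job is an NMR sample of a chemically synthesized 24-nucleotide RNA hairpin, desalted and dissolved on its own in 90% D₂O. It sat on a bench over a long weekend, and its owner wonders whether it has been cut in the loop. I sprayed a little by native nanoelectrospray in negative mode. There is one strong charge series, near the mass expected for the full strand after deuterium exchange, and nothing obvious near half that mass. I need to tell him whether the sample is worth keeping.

I should assign this spectrum in the normal way and finish the usual integrity check. The solvent would worry me if I were looking for a peptide or protein. Those can all but disappear from negative-mode spectra in D₂O, apparently because heavy sodium adduction divides their signal, and I would then want a matched H₂O run and probably a 1 µm emitter. But this tube holds only RNA, which is largely spared, and its signal is strong. There is no susceptible component for me to rescue.

So I will deconvolute the charge series, allow for the exchanged deuterium, and search for the fragments that loop cleavage would produce. One ordinary caution remains. The two halves of a nicked hairpin can stay paired in a gentle spray, and their combined mass would be the same as, or very close to, that of the intact strand. I will therefore run a little on a denaturing gel. If it gives a single full-length band, I will tell him to keep the sample and carry on.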